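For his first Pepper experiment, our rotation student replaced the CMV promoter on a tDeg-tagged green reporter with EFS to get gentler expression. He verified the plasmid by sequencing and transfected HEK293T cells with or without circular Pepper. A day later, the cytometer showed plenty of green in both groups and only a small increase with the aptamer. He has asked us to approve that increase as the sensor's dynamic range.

His figure describes this construct and probably undersells the sensor. Darkness requires degradation to keep pace with synthesis, and a promoter weaker than CMV can still be too strong. EFS tends to leave bright controls and about a doubling, against roughly tenfold for UbC and sixfold for the weaker miniCMV. Support for that ranking is limited, so he should try both alternatives himself, with matched Pepper expression and no-Pepper controls. He should then report the best ratio of mean fluorescence, Pepper over control, from a construct with usable signal and almost no background.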